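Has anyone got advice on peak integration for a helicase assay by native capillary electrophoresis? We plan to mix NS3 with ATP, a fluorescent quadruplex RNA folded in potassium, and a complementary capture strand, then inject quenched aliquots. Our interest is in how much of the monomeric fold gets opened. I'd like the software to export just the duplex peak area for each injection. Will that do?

Export all the RNA peaks. Your duplex peak looks the same whether its strands started in monomeric or multistrand quadruplexes. On native gels, NS3 with a short-loop model RNA in potassium gives substantial duplex while the multistrand species decreases and the monomeric one doesn't measurably change. The enzyme disrupts more multistrand material than capture strand alone, so a blank subtraction leaves the problem intact. How much of that material your RNA makes depends on its sequence.

Inject protein-free folded RNA and a duplex standard to help assign peaks, since the gel order may not carry over to a capillary. Run reactions with and without NS3, including a zero-time aliquot. Treat each trace as a gel lane, dividing each peak by the summed area of all RNA peaks, broad ones included.

Now compare the monomer's loss with the duplex's gain. A consistently larger gain means that another species contributes. If multistrand material is negligible throughout, duplex / (duplex + monomer) is fine. Otherwise, set the software to report the fall in monomer fraction beyond that in the enzyme-free run.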